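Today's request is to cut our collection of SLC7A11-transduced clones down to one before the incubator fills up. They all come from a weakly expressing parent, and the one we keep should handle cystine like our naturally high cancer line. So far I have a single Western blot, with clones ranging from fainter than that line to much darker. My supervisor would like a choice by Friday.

Tempting as the lookalike clone is, it probably transports too little. Extra SLC7A11 seems to compete with other transporters for SLC3A2, its escort to the membrane, so part of that band may be idle. That explanation is unconfirmed, and only a few tagged lines support the mismatch, so I need my own numbers.

Before discarding anything, I'll measure initial radiolabelled cystine uptake in unstressed clones, parent and high line together, checking specificity with erastin. I'll keep whichever clone matches the high line in background-corrected counts per cell. Most likely it will be a darker one.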